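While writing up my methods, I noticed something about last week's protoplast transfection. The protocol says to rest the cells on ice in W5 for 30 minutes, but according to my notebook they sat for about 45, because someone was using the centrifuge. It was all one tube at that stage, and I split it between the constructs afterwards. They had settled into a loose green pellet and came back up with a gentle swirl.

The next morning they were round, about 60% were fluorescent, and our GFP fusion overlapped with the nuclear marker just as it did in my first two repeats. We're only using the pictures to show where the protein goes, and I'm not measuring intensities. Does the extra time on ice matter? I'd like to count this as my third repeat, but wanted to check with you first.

The extra 15 minutes doesn't matter here, and you can count this as your third repeat. The rest in W5 lets the protoplasts recover and settle, and 30 minutes is a convenient guide. They are routinely held on ice for longer than that before transfection.

Your own observations show that they were healthy. They resuspended easily, were round the next morning and transfected well at about 60%. Because they were still in one tube, every construct got cells with the same history, and the fusion overlapped with the nuclear marker just as it had twice before.

Leave the 45 minutes in your notebook, and write the methods to cover all three repeats, for example: "Protoplasts were rested on ice in W5 for 30 to 45 min before transfection." In the figure legend, you can say that the images are representative of three independent transfections. Then pick your clearest cells and go ahead with the figure.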